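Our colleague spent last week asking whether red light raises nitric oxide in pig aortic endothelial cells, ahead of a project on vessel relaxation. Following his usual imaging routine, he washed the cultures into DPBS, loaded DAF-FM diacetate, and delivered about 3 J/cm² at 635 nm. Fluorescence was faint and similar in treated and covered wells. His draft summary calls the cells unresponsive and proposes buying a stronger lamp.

Review: The conclusion is premature, because the wash took away the cells' external fuel. Faint shams together with a flat response should prompt a repeat with pyruvate before any change of lamp. Cells that show nothing in bare saline can gain around 15% over sham when given pyruvate, yet lose around 20% when given succinate. Those expectations come from one retinal epithelial line with one dye and wavelength, so he needs to check them in endothelium as follows.

1. Make the default exposure solution DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, held at 37°C. Glucose and arginine may seem natural choices for these cells, but neither is an established replacement.
2. Lay out that solution, the original saline and any fuel planned for the project side by side. Each needs foil-covered shams on the same plate, because fuel alone can shift fluorescence far more than light does.
3. Illuminate for an hour at 0.8 mW/cm². Include a nitric oxide scavenger condition and lit dye without cells to reveal signal from other sources.
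4. Take a reading as soon as the lamp goes off and continue for several hours, since the difference can fade and return. Estimate production from slopes, as the probe records a running total.
5. Work out 100 × (exposed − sham)/sham for each solution at each reading. List the raw intensities as well, because a small denominator exaggerates a change.
6. Plan the main experiment's size and expected direction from the solution it will use. Then explore several doses with irradiance fixed. A stronger lamp may not help, because the response can plateau near 3 J/cm² and gentler irradiance can yield more signal per joule.

For now, his summary should say that no change was detected in substrate-free DPBS. Even a positive repeat would leave the response of intact vessels to be tested separately.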